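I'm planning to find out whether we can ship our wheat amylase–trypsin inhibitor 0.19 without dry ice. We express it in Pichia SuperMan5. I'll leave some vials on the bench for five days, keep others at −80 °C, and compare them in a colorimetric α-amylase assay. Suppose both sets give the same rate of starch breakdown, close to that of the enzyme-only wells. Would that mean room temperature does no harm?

Matching readings are usually taken as stability, but yours would show no inhibition to lose. This Pichia protein inhibits neither commercial α-amylase nor trypsin, probably because it is misfolded.

First titrate fresh 0.19 beside a native wheat preparation, with buffer and mock-purification controls. Keep the assay if yours alone or both inhibit dose-dependently and the controls don't. If neither does, troubleshoot the assay and reagents. If only the native one does, check circular dichroism, where little helix points to misfolding. Start the shipping test once fresh protein inhibits and deliberately damaged protein inhibits less.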